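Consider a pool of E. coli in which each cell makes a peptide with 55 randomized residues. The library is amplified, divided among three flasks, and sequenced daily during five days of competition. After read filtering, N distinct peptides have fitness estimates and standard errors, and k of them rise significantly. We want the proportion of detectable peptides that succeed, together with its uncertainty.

Reporting h = k/N with variance h(1 − h)/N can misplace the rate and overstate its precision. Amplification creates mutants that enter every flask and pass read filters. A founder represented by m similarly behaving variants gets m votes for one draw, and m can reach N/5.

The independent draws are therefore founders. Unrelated peptides differ at roughly 52 of 55 positions and relatives at very few, so single-linkage clustering within that gap recovers F families. Take each family's most precisely measured member. If K of these rise significantly, h = K/F. Base intervals and regressions on those F units.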